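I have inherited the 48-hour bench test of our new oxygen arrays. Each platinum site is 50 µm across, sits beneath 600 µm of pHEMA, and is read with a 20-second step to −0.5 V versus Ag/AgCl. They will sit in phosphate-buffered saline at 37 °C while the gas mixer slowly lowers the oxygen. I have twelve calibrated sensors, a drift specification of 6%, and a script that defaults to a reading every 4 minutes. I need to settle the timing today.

I should set the script to hourly readings and cap each sensor at about 60 pulses. Under this gel, the current can creep upward by something like 0.1% per pulse, so 60 pulses use up my 6%. The minimum interval is gain per pulse × duration / tolerance, or 0.1 × 2,880 / 6 = 48 minutes.

The default looks reasonable if I think only about oxygen refilling the gel. But it means 720 pulses and perhaps 70% extra signal, which would make my downward ramp look too shallow. I couldn't rescue that with one correction curve, because heavily pulsed sensors drift apart.

Can I trust 0.1%? It is only a rough starting figure, so I'll spend six sensors checking it. Three will run hourly and three every 48 minutes, for the whole two days, in protein-free buffer at constant oxygen and temperature. I'll regress the mean magnitude of each pulse's final 5 seconds on time. Percentage gain per pulse is then 100 × slope × interval / starting magnitude. If drift or spread is too large, I'll space the readings further apart.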